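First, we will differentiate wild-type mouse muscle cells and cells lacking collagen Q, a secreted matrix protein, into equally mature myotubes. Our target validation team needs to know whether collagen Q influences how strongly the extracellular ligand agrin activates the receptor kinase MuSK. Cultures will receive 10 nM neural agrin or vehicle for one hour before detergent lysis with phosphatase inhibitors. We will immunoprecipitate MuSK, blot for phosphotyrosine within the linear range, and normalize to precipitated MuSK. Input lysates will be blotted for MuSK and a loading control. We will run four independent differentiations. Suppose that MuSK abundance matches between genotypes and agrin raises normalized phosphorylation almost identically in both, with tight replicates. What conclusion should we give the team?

Matching phosphorylation with tight replicates would make a large difference under these conditions unlikely. But would it mean that agrin works equally well without collagen Q? Neural agrin is active at subnanomolar concentrations, so 10 nM is probably near the plateau. If the half-maximal concentration were 0.1 nM in one genotype and 0.5 nM in the other, simple saturation would give 99 and 95 percent of the maximum. A fivefold change in sensitivity would nearly disappear.

Does the denominator represent the receptors that agrin can reach? Agrin acts from outside, through LRP4, whereas detergent releases MuSK from both the surface and internal compartments. Collagen Q binds MuSK and could plausibly help retain it at the membrane. Suppose wild type displays 60 of every 100 receptors and activates a third of them, while the mutant displays 30 and activates two thirds. Both give 20 phosphorylated receptors per 100, with identical input blots. Such neat cancellation would take some coincidence, so this worries me less than saturation, but total abundance cannot exclude it.

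Could the blot itself be flattening a difference? Detection is linear, phosphatases are inhibited, and the rise over vehicle shows that the assay responds, so I can dismiss that. Unequal differentiation is no better an explanation, since maturity is matched and the result would hold across four independent cultures.

I would tell the team that losing collagen Q does not detectably change phosphorylation per total MuSK after one hour of 10 nM agrin, and that its influence on agrin responsiveness remains open. I am confident in that narrow reading, and I see a substantial risk in dropping the target on this result. Before they decide, I would run an agrin dose series extending down to the low picomolar range, and use surface biotinylation to measure the amount and phosphorylation of exposed MuSK. Agreement between genotypes on both would give them good grounds for a negative conclusion at this time point.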